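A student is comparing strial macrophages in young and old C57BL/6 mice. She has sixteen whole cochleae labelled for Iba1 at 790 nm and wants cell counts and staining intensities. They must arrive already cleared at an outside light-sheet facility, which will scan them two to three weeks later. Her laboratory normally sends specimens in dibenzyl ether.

She should clear these cochleae in ethyl cinnamate, after checking on a spare that Iba1 is detectable through the extra strial pigment it leaves.

Question 1: Why change solvent if the dye survives in dibenzyl ether?

Answer: The tissue background also limits storage. Once a week or two has passed in that solvent, nonspecific light from the stria builds up at 647 nm and, nearly always, at 790 nm, where it could drown out her macrophages. She would need imaging within a week. Ethyl cinnamate holds signal and background steady for several weeks.

Question 2: How should she prepare the specimens?

Answer: She should trim them, embed them in 1% low-melt agarose, and give them an hour each in 20, 40, 60, 80 and 100% ethanol. After a night in fresh absolute ethanol, they go straight into ethyl cinnamate at least overnight and stay dark at room temperature. She must avoid rocking, which can rupture the organ of Corti.

Question 3: How can she confirm that the wait was harmless?

Answer: The time limits are approximate and come from one laboratory. She should have controls without primary antibody scanned early and late, and check that strial intensity stays flat.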